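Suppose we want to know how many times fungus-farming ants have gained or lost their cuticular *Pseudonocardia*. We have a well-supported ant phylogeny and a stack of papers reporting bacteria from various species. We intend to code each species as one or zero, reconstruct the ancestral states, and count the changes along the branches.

Your count depends on what each of those ones means. Code every reported detection, and some will be gut bacteria. Around the Panama Canal, lower attines consistently have *Pseudonocardia* in the gut, with little or none on their chest plates. Grind up the ant and it scores positive, just like a coated *Acromyrmex*. Such errors can push the origin deeper into your tree and create losses that never occurred.

Other ones may reflect captivity. Laboratory *Mycetomoellerius zeteki* can have plate *Pseudonocardia* that wild workers lack, though we know that from just a few individuals.

So read the methods, wherever the ants came from. Keep records obtained by sequencing the cuticles of freshly collected field workers. Fill gaps by collecting newly emerged workers and foragers, then sequencing their plates and guts separately, uncultured and with blanks. Since a negative plate can miss growth elsewhere, check the remaining cuticle before claiming a loss.

Code every species you cannot resolve as unknown, and run the reconstruction on that matrix.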